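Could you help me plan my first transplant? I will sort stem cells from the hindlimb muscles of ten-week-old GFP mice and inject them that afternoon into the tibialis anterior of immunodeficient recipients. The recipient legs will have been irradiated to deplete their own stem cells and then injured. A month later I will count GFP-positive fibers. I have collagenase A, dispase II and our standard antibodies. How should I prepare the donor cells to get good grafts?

Isolate the cells in 10 µM SB202190 plus 2.5 µM SP600125. Taking muscle apart activates p38 and JNK in its stem cells, and this inhibitor pair improves yield, survival, expansion and engraftment. Plain buffers would give you fewer cells that also graft less well.

1. Dissect into HBSS/BSA containing a tenth of those doses.
2. Mince and incubate at 37 °C with 2 mg/mL collagenase A, 3 mg/mL dispase II and the full doses.
3. After 20 minutes, settle the pieces and draw 1 mL off the top into ice-cold, fully dosed HBSS/BSA.
4. Replace it with 1 mL of fresh enzymes and inhibitors, continue for 20 minutes, and combine.
5. Lyse red cells, stain and sort at the full doses, dropping to a tenth for washes.

The grafting advantage is established for freshly sorted cells in recipients like yours, which are injured, immunodeficient and largely depleted of resident stem cells. It may depend partly on targets besides p38 and JNK, so related inhibitors might not reproduce it. Order these two and use them for every donor.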